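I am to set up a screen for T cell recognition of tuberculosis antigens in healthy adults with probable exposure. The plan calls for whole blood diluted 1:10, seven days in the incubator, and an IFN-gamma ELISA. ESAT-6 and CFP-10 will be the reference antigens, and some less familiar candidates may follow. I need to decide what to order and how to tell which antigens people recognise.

My first decision is the form of the antigen, because that could change the answer most. Peptide pools are tempting, since for ESAT-6 and CFP-10 they equal protein in overnight ELISpot. But in a week-long culture of diluted blood, those pools give little or no IFN-gamma in most exposed adults. Protein takes typical readings into the hundreds or thousands of pg/mL and doubles or triples the number of responders.

Blood proteases may remove the peptides too early. That is unproven, and endotoxin could be boosting the proteins instead, so I need controls for the protein signal too.

1. I will order recombinant proteins and use 5 µg/mL in 1 mL cultures. The gap is known for the two reference antigens. For the other candidates, protein is simply my starting choice.
2. I will get an irrelevant protein made by the same route, with similar endotoxin, and recruit unexposed donors to fix my positivity thresholds.
3. Since findings differ from lab to lab, I will do a pilot before screening. A few known responders and unexposed donors will each have seven-day cultures with ESAT-6 protein, its pool and the irrelevant protein. I will also confirm that the pool works overnight, so that a bad batch cannot mislead me.
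4. If the irrelevant protein gives a signal, or unexposed donors respond, I will track down the contamination or cross-reactivity before believing any protein result.
5. Any candidate available only as peptides will go into overnight ELISpot on isolated mononuclear cells, at 3 µg/mL per peptide.
6. I won't rank a pool against a protein, and I won't drop a candidate just because its pool is negative in seven-day blood.

Unless my pilot shows the peptides working at day 7, the week-long screen gets protein.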